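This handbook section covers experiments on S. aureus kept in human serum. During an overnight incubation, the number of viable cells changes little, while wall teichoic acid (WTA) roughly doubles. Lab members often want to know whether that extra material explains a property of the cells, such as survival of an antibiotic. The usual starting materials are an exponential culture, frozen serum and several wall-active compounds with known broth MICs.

1. Add tarocin A1 (64 µg/ml) and tunicamycin (128 µg/ml) to separate cultures for the whole incubation. Both inhibit the first enzyme, TarO, and their agreement guards against tunicamycin's effect on peptidoglycan. Do not choose by broth potency, because the export inhibitor targocil can leave WTA elevated in serum even at 128 µg/ml.
2. Include exponential broth and serum-only controls, using a single serum lot. They define the rise you must prevent.
3. Check viable counts to exclude killing. Without growth, counts cannot confirm inhibition.
4. Extract WTA from matched cell numbers, then run native gels with alcian blue and an enzymatic D-alanine assay. This is your direct evidence of a block.
5. Compute (inhibitor − broth)/(serum − broth) for each assay. Proceed only near zero, and otherwise change the dose or compound. Repeat this for each new strain or medium, as the supporting evidence is narrow.
6. Perform antibiotic challenges in serum for every group to match protein binding. Measure peptidoglycan too, since changes in it can be mistaken for WTA effects.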